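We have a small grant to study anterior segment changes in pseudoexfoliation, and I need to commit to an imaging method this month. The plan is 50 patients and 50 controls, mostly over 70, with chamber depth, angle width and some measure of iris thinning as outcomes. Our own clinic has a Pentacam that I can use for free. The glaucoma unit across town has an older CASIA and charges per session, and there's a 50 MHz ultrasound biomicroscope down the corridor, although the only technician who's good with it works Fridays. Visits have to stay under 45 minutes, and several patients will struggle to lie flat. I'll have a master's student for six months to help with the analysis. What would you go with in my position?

I'd pay for the CASIA. It captures all three outcomes in minutes with patients seated, whereas the Pentacam can't see the angle recess or measure iris thickness reliably.

1. Negotiate block bookings and pilot five patients, checking that the posterior iris is visible and the data export.
2. Scan undilated in the dark, recording pupil diameter. Exclude pseudophakic eyes and miotic users, and match for age and iris colour.
3. Prespecify iris thickness at 750 and 2000 µm from the scleral spur. Have your student check outlines masked to diagnosis and regrade 20%. If you add iris volume, budget time for manual correction, since older CASIA software tends to clip the root and pupil margin and so reads low.

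If money is tight, scan fewer people on the CASIA, subject to a power calculation. Choose the Pentacam only if you can drop iris thinning, and reserve ultrasound for a Friday subset if zonules matter.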